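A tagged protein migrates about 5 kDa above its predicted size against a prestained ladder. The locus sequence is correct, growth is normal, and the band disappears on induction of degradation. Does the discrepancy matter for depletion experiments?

No, it doesn't matter. The correct sequence and loss of the band on induction identify it as your protein. A 5 kDa offset is routine, because prestained ladders are approximate and tags, linkers and acidic or disordered regions often run slowly.

Go ahead with the depletions, and put the effort into measuring them:

- Sample at 0, 15, 30, 60 and 120 minutes to find the shortest effective treatment.
- Run untreated lysate at 100, 30, 10 and 3% loading, so you know how much protein could remain when the band looks absent.
- Include a vehicle control and an untagged strain with inducer when scoring phenotypes.

Note the apparent size along with the gel and ladder you used, so the next person knows where to look.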